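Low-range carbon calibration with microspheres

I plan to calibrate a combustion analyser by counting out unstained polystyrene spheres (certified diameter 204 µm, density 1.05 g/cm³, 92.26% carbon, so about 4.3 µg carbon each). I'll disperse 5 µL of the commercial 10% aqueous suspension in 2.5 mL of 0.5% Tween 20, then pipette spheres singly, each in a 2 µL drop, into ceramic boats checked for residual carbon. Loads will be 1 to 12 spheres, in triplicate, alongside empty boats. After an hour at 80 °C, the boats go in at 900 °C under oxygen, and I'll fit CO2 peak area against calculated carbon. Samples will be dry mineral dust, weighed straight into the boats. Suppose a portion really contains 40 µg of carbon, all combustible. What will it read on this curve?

The detector responds to CO2 from everything combustible in the boat, so the question is what arrives with each sphere. A 2 µL drop of 0.5% Tween 20 contains about 10 µg of surfactant. Tween 20 is about 57% carbon, giving roughly 5.7 µg of carbon per drop. An hour at 80 °C removes the water but leaves essentially all the surfactant, which then burns at 900 °C. To be negligible, it would need to contribute a few percent of the sphere's 4.3 µg, yet it contributes more than the sphere itself.

If the spheres were absent and only the drops were delivered, there would still be a convincing straight line, with about 57% of the planned curve's slope. Because each sphere comes in its own drop, the extra carbon scales with the count and enters the slope, leaving the intercept unchanged. Empty boats receive no drops and cannot reveal it, and linearity and replicate agreement could both look good.

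Additives in the commercial suspension could also supply carbon, but they are diluted about 500-fold. Even 1% of additive in the stock would leave only about 0.04 µg per drop, which is too little to matter.

Each step credited with 4.3 µg therefore delivers about 10 µg, making the slope about 2.3 times too steep. The dry dust carries no Tween, so a portion containing 40 µg of carbon will read about 40 × 4.3/10, or roughly 17 µg, which is around 57% low. The remedy is to rinse the spheres and transfer them in carbon-free water, or place them dry, checking with matching numbers of sphere-free drops of the final liquid. Alternatively, boats given 1 to 12 sphere-free drops of the Tween solution would provide a slope to subtract, at some cost in precision.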